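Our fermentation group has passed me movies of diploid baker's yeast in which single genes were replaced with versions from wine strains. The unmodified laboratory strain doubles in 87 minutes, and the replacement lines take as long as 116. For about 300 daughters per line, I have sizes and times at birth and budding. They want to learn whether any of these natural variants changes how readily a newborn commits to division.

Most people would begin by plotting how much each line grows before budding, and I nearly did. But log gain is growth rate multiplied by G1 length, and size-matched G1 length hardly shifts between doubling times of 86 and 124 minutes. My slowest line would thus lose a quarter of its log gain with normal timing and look eager to commit. If its G1 were a third longer, it would look unaffected.

So I will work in minutes. Using daughters born with at least 100 minutes of footage left, I will intersect each line's central 80% of birth sizes with the reference's and slice that span into ten equal intervals. Averaging the line-minus-reference differences in median duration gives the variant's effect. It must pass Fisher-combined rank-sum tests at 0.001 and exceed the variation between reference replicates. Any real shortening should also reduce gain.

I cannot be certain that these alleles slow cells as diet does, but I can test whether the reference keeps its timing on carbon sources giving similar rates. Hits will also need a commitment marker, because budding itself might be affected.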